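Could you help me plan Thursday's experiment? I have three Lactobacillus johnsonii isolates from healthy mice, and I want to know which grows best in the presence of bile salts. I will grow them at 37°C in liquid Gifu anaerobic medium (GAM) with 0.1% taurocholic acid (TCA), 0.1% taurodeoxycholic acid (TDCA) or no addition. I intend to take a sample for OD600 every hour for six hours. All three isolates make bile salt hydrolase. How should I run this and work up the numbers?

Your readings will arise from cells scattering light in a small sample, which represents the whole culture as long as the broth can be mixed and pipetted. That can fail in GAM containing 0.1% glycodeoxycholic acid (GDCA), which may gradually solidify. The evidence is limited, but it is the reason to use that salt at 0.05% for six-hour assays.

Your panel contains only TCA and TDCA. Both remain usable at 0.1%, as does glycocholic acid, even though TDCA has the same deoxycholate core as GDCA. Go ahead at the concentrations you chose.

1. Prepare plain GAM, GAM with 0.1% TCA and GAM with 0.1% TDCA from one batch. Keep some of each uninoculated for blanks.
2. Grow independent starter cultures of each isolate, ideally three or more. Inoculate each into all three media at the same starting density, allowing enough volume for seven samples.
3. Incubate anaerobically at 37°C. At the start and hourly through six hours, mix gently, withdraw a sample and read its OD600. Dilute samples that exceed the instrument's linear range, and account for the dilution.
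4. Subtract the matching blank from every reading.
5. For each starter culture and time, calculate 100 × treated OD600 / bile-free OD600 from the corrected values.
6. Plot these percentages against time, and compare the isolates for each salt, showing the spread among replicates.

The isolate that stays closest to its own control is the most tolerant by this measure. The percentage describes relative turbidity, so add colony counts if you want to say that cells died.

Bile salt hydrolase is no reason to alter the plan. A strain can deposit heavy white precipitate over several days on agar containing more TDCA and still be readily followed for six hours in GAM at 0.1%.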